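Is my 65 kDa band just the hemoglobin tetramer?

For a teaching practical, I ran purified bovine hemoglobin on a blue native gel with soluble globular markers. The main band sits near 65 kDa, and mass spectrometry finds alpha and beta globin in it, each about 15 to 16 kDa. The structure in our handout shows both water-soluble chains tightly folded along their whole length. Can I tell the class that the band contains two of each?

Native bands form as intact particles move through a mesh that sorts them largely by size and shape. When sample and markers are similarly compact, position is a reasonable guide to mass.

That reasoning breaks down if a subunit is intrinsically disordered. A floppy chain can hold its complex far above the expected position, and it can also assemble with itself and land in an unrelated band. Membrane proteins bring a further complication, because bound detergent and lipid alter their travel. For such samples, you would measure where each purified component and each reconstituted candidate runs under matching conditions.

Your globins, however, are water-soluble and folded throughout, so neither cause applies. Ordinary arithmetic is appropriate. Two alpha chains and two beta chains, with their hemes, come to about 64 kDa, whereas an alpha–beta pair would be about half that. Yes, label the band as the tetramer.

Labs do get differing apparent masses from different gel systems, so check the position against the markers again on the gels your class will use.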